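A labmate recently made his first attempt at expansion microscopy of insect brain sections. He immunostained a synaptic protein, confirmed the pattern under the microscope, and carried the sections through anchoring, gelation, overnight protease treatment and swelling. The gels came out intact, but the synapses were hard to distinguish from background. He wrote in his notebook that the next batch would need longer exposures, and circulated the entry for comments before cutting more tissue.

His handling seems sound, but the next batch should get both antibodies again once digestion is finished. Faint images are unsurprising when chemical processing strips away fluorescence and the remainder fills a volume some thirty times larger. Longer exposure collects more background too, and replaces none of the dye. It is tempting to dismiss a digested section as unstainable, but enough can remain for a new round to help substantially.

He should start as before, including a nuclear counterstain and setting aside one unexpanded section per brain. Anchoring takes a night in Acryloyl-X at 0.1 mg/ml, gelation takes 2–2.5 hours at 37 °C, and digestion takes a night in proteinase K at 8 U/ml and room temperature.

The change comes next and needs four or more days. He should clear the protease with PBS so that it cannot attack the fresh antibodies, then give the primary its full original concentration and time. With synapsin, that means two days at 4 °C, diluted 1:50 in PBS with 0.2% Triton X-100 and 2% goat serum. After washing, the gels spend two further days at 4 °C in secondary, diluted 1:250 in PBS with 1% goat serum. Another wash and six 15-minute water baths complete the preparation.

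For scale, he should average ten nuclear diameters of a single cell type per section and divide the expanded mean by the unexpanded mean to obtain each specimen's E. A similarity registration of the same nucleus before and after swelling, followed by a B-spline fit, will reveal warping. He should also confirm that antibody reaches the section's center.

There are no firm numbers for the gain, and some epitopes may not respond. Sibling gels given no repeat, a secondary-only repeat or the full repeat will tell him, alongside one never given primary. He should match settings and depth, subtract background and multiply mean intensity by E³. If the full repeat beats secondary alone, fresh primary is probably contributing. If only background rises, he can drop the step.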